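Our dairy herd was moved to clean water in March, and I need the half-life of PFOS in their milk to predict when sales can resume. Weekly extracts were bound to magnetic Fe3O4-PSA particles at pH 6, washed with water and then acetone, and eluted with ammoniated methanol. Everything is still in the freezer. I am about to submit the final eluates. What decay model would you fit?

Submit the acetone washes before fitting anything, packed in polypropylene without PTFE liners. These particles release most long-chain PFAS into acetone within about 30 seconds, unlike anion-exchange cartridges. Your final eluates probably contain only a remainder, so early non-detects could suggest that the herd has cleared too soon. That split is inferred, so first measure every fraction from spiked control milk, adding labelled standards after elution. Then regress the natural logarithm of milk concentration on time, check that it is linear, and calculate the half-life as −0.693 divided by the slope.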